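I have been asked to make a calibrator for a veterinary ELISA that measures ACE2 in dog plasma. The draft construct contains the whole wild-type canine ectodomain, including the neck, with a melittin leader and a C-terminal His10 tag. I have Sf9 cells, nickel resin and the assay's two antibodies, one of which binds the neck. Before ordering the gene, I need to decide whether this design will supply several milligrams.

Nickel yield counts only molecules that still have their tag, and ACE2, being a carboxypeptidase, can shave that tag off during culture. I could get good secretion and an almost empty eluate, with harvest inhibitors arriving days too late.

My calibrator needs epitopes but no catalysis, so I should block the substrate pocket. In human ACE2, T371W does that and supports roughly 10 mg/L. Protecting the tag with EDTA would give a tenth of that at best. Stopping at the catalytic domain would lose my neck epitope.

I will align the dog and human proteins, confirm the threonine corresponding to position 371, and order the tryptophan variant alongside wild type. The evidence comes from human ACE2, so I cannot assume that it transfers.

I will grow both at small scale without EDTA and probe the media for ACE2 and His. Plenty of ACE2 with little His in wild type, corrected by the mutation, would justify scaling up the mutant. Finally, I must verify that it forms dimers and that both ELISA antibodies recognize it as well as they do wild type.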